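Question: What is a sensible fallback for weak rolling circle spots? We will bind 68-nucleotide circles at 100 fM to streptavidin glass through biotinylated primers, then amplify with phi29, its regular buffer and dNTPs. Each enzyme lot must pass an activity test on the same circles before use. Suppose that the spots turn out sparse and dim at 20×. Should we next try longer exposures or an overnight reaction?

Best answer: Most people would blame dead polymerase, but your activity test covers that. Consider where the product has to grow. A very long molecule made right beside a solid support won't necessarily gather into a ball, and the same amount of dye looks far weaker when smeared over a patch than when packed into a point. Dimness can therefore reflect shape even when synthesis is ample.

With regular buffer on streptavidin glass, the products do spread, into uneven objects with several intensity peaks. You lose the faintest from the count and split some of the rest. Neither longer exposure nor longer synthesis addresses that, so you could spend days on them and still lack one spot per circle.

Try 15% PEG 4000 in the amplification, preferably from your first run. Combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Incubate for two hours at 37 °C, wash twice and stain. Nearly every captured circle then appears as a single bright, round spot, probably because PEG keeps the growing strand off the surface and lets it coil. The shape survives washing. Leave out compaction oligonucleotides, which give far fewer spots on their own and add nothing to PEG.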